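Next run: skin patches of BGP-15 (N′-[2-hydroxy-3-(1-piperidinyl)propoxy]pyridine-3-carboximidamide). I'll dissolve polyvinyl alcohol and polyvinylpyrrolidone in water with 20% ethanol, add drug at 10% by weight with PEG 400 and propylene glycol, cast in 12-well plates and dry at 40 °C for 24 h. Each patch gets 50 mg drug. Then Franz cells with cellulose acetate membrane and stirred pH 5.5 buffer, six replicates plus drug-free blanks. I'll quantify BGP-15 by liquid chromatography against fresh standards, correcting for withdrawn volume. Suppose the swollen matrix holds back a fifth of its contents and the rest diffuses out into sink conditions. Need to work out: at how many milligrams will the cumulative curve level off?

Let's put the mass balance on the board. We load 50 mg, the matrix keeps a fifth, and 40 mg is available to the receptor. Now we ask whether a milligram from the patch counts the same as a milligram in our standards.

First we have the chemical form. BGP-15 is commonly supplied as the dihydrochloride, about 351 g/mol against 278 for the free base, so mixing those conventions would shift our answer by about a fifth. But if we weigh the same material for patches and standards and express both on the same basis, the factor cancels exactly. Both also reach the detector in the same mobile phase, so their original protonation states do not matter. Nothing in the plan suggests a mismatch.

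Next, our sample has spent a day drying at 40 °C while the standards are fresh, so any loss during casting would not cancel. To move the plateau by even 5%, we would need to lose 2.5 mg per patch. The drug is effectively nonvolatile, and its O-alkyl amidoxime should tolerate mild warming in water and ethanol. Trace peroxides or aldehydes in the polymers are far too scarce to consume that much. Solvent evaporation changes the patch's weight, but leaves its drug content alone.

Finally, our samples pass through cellulose acetate and carry dissolved excipients, which the standards do not. A small, low-binding membrane is unlikely to retain milligrams of this water-soluble drug, which is cationic at pH 5.5. It may slow the approach to the plateau without appreciably lowering it. Chromatography should separate the excipients, and our drug-free blanks will reveal any overlapping peak. The withdrawal correction restores what we remove by sampling.

With the whole patch mounted, we should expect the cumulative curve to level off at about 40 mg per patch, or 80% of the load, expressed as the form of BGP-15 that we weighed.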